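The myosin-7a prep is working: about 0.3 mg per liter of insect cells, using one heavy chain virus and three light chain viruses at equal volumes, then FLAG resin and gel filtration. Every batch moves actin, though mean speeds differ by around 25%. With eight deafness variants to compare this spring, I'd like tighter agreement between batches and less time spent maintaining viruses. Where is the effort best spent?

Put the effort into combining the three light chains in one virus, using biGBac or MultiBac. Each prep then needs only two viruses, more cells receive every subunit, and all eight variants share one light chain stock. Putting all four genes together is better for a single construct made repeatedly, but here means nine larger assemblies.

Next, infect by titer, since equal volumes deliver different doses as stocks age. Start at an MOI of about 2 to 3 for each virus, test a few ratios once, then fix cell density and harvest time. Use low-passage virus and freeze aliquots of infected cells to avoid repeated amplification. If cloning won't fit before spring, titering your existing four viruses is the fallback.

Leave the purification alone, as your yield is workable and 25% is unremarkable. Do run two or three existing batches side by side, though. If they agree, the scatter comes from the assay, often temperature, where a couple of degrees can explain much of it. If they converge only with 1 to 2 µM of each light chain added, test the chains singly and routinely add just those that help, since an excess of one can slow the motor.

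For the comparison, use three independent preps per variant, with a frozen wild-type reference in every session and fresh wild type in each expression round. Treat preps, rather than filaments, as your replicates.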